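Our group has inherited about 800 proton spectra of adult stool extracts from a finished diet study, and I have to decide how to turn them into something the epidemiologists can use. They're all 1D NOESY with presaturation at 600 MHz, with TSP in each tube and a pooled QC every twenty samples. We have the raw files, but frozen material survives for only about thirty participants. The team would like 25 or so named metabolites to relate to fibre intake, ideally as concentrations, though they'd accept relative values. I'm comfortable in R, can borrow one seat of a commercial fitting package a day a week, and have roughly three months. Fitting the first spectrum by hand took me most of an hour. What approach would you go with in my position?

I'd automate targeted fitting in R with rDolphin and use the commercial seat for validation, since fitting everything manually would exceed your three months.

Spend two weeks on phasing, baselines, referencing and choosing targets. Overlay spectra at 1 to 5 ppm, where unfiltered stool extracts can carry broad, variable background that inflates integrals despite sharp TSP and normalisation. If baselines fan apart, subtract a rolling minimum, starting at 175 Hz either side. This can erode real peaks, so tune the width against 3 kDa ultrafiltered extracts of your frozen material.

Hand-fit about 30 varied spectra, tune on half and validate on the rest. Then run all 800, keeping metabolites that agree with manual fits and have QC variation below about 20%. Where fitting fails, try ASICS or integrate aligned, isolated peaks.

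Use the frozen material to confirm doubtful identities by 2D NMR and spiking, and to check recovery.

Report concentrations only if stool masses, extraction volumes and TSP concentration are recorded, rerunning a few extracts with original and long relaxation delays to correct for saturation. Otherwise, supply relative values with probabilistic quotient normalisation. Either way, include batch, run order and detection flags.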